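This entry is for scheduling neuroprotection experiments in wild-type mouse cerebellar slices infected with RML prions. A six- to twelve-week endpoint, adapted from slices overexpressing prion protein, comes about two to three months too early in CD1 slices, leaving no detectable loss of neuronal staining to prevent. Prion load plateaus near day 77, but infection detectably reduces the neuronal marker Rbfox3 and the synaptic marker Syn1 only by about day 140. This loss goes beyond any effect of culture age alone.

Damage probably comes late because prions multiply at about the live-mouse rate, tenfold every 12 days, and degeneration trails the plateau by weeks. The date could instead reflect when gradual loss becomes detectable, or when ageing cultures become vulnerable.

Before screening, pilot infected slices from two preparations at your own dose, alongside age-matched slices given uninfected brain homogenate and infected slices given a known anti-prion compound. Stain on days 84, 112, 140 and 168 to find when loss appears and whether rescue is detectable. The first window to try for comparisons is days 140–168, with day 168 as the primary endpoint and most replicates at those two harvests.

Measure the area stained for Rbfox3 and Syn1 in the granule layer. Averaging three fields per slice is one way to do this. Judge protection only when untreated infected slices have lost signal relative to the uninfected controls. Do not rely on gliosis for early warning: Iba1 rises later than neuronal markers fall, and Gfap does not respond, probably because culturing already activates glia.

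Cerebellar slices can survive 168 days, but prepare a backup, as whole brain batches, at least, can die midway. Three 1 mL medium changes a week for 24 weeks require 72 mL per insert.

These dates apply to CD1 cerebellar slices given a nominal 1.3 × 10^5 half-maximal seeding doses (SD50) each. That figure is uncertain, so titrate your own inoculum. RML replicates about half as fast in CD1 whole brain slices. In deer mouse cerebellar slices it replicates about a quarter as fast, although live deer mice sicken sooner than CD1 mice, so animal timing can mislead. For other doses, mouse lines, prion strains or regions, keep spare slices for late harvests and establish the timing before a costly screen.

A shorter schedule is appropriate when you only need to measure prion accumulation, or when your pilot shows earlier loss. Otherwise, budget for 24 weeks, run the pilot and try days 140–168 first.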